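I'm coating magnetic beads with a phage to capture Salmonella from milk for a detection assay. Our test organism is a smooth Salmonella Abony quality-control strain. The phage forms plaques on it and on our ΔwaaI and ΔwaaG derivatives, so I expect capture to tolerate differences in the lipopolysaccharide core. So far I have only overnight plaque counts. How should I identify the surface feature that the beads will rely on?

Most people would start by knocking out porins in one of the sensitive mutants. That might reveal a receptor, but possibly one your beads cannot reach on smooth cells. Your deletions remove O-antigen along with core sugars, and the exposed proteins can sustain infection even when the parent's route strictly needs the core. This has been shown only narrowly, so test it for your phage.

1. Above all, obtain a core mutant that keeps its O-antigen. Check that your strain shares the Typhimurium core genes, then delete waaB to remove the branch galactose, Gal II. Prepare a complemented strain too.
2. Silver-stain its lipopolysaccharide (LPS) beside the parent's. Proceed if the ladders match, since reduced coverage could admit the phage by a protein route.
3. Build ΔwaaL as your rough control with an intact core.
4. Measure binding on every strain, even those giving plenty of plaques, because capture depends on attachment. Begin with one phage per hundred cells for 20 minutes, adjusting from a parental time course. Spin down the cells. The bound fraction is 1 − (supernatant titre / cell-free control titre).
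5. Calculate plating efficiency as test titre over reference titre, using the parent for smooth strains and ΔwaaL for truncations.
6. Conclude that Gal II is required if ΔwaaB is resistant and complementation restores infection. If ΔwaaB is sensitive, you still cannot claim independence from the main chain. Poor binding with normal plaquing on a truncation suggests that the core helps rough-cell attachment.
7. Compare ΔwaaL with the parent. Greater sensitivity means that O-antigen obstructs the phage. Resistance means that O-antigen is needed and the truncations tell you nothing about the core.
8. Mix phage with purified LPS before adding cells. Gal II binding predicts inhibition by parental and complemented preparations, but none by ΔwaaB LPS.
9. Now delete candidate porins in both smooth and rough backgrounds. A porin that matters only in rough cells should not underpin your assay's claims.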